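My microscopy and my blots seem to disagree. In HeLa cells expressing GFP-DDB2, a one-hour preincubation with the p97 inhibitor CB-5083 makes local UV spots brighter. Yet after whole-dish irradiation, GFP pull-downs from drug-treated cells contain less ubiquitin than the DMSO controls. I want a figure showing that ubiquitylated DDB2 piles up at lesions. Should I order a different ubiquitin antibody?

Both results may be right. GFP reports how much DDB2 is present, whatever its modification. Inhibiting p97 or the proteasome beforehand probably uses up spare ubiquitin, so retained DDB2 can carry less of it.

Keep your antibody and base the ubiquitylation figure on inhibitor-free cells, denatured 15 minutes after UV and nuclease-treated. Other groups' findings vary, and the evidence for p97 rests on NMS-873, so verify your drug's effect. Include unirradiated partners for both treatments and normalize ubiquitin/DDB2 ratios to unirradiated DMSO. Reduced XPC ubiquitylation and free ubiquitin would support depletion.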